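Picture a hepatitis E particle inside a thin coat of membrane. It lacks the protein that normally arranges that coat, but some cells supply one anyway. Add serum full of antibodies to its shell, and the serum looks useless. Remove the membrane with detergent, and the same serum works.

Now picture a vessel in a fixed rat brain, tightly sheathed by astrocytes. Stain for the vessel marker collagen IV, and that stretch often vanishes, possibly because the antibody can't squeeze through. In both cases, you get a convincing negative without knowing whether reagent and target ever met.

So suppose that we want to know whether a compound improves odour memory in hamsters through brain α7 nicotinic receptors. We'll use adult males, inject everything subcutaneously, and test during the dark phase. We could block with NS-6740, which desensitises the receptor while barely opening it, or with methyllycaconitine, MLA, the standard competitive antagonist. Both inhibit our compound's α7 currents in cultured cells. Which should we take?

Notice that both drugs earned their credentials on exposed receptors, and we're sending them after enclosed ones. An enclosure can make an excellent reagent look inert. Our blocker is the antibody, and our coat is the blood–brain barrier. If too little gets across, the hamsters still remember, and we cross off what may be the correct receptor. We can hardly use detergent, so the drug has to get in by itself.

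Start with NS-6740. You couldn't deduce that from the analogy, because it comes from measured occupancy. In mice, 10 mg/kg occupies about 98% of brain α7 receptors, while the same dose of MLA may manage only 16%, which makes a failure to block inconclusive. Some labs do get blockade with MLA, and these are hamsters, so check. Measure forebrain occupancy in about four animals per dose, on your actual schedule. Then set a nearly saturating dose against a low effective dose of compound, and make sure that the blocker alone changes neither sniffing nor memory.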